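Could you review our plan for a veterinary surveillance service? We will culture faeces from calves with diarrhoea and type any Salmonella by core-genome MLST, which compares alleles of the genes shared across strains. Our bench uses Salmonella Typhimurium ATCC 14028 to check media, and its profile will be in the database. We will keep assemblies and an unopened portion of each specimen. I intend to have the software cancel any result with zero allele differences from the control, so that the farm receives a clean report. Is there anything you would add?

Send the unopened portion, or fresh faeces, for culture in a laboratory that does not hold ATCC 14028 whenever you get a match. Resequencing your own isolate cannot replace this, because anything introduced at your bench is already in it.

Cancelling would risk discarding real infections. In this Typhimurium lineage, livestock, patient and environmental isolates with no known laboratory link often have core genomes identical to laboratory stocks, probably because descendants of the strain live outside laboratories. Allele typing reads those same genes, so it cannot separate such an isolate from your control.

While the second culture is under way, do the following.

1. Report the source as unresolved. Keep a sick, culture-positive calf as a provisional case unless independent evidence indicates contamination, and do not connect farms on their profiles alone.
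2. Ask every laboratory that handled the specimen whether it holds the strain and worked with it at the same time. Ask the farm about feed, other animals, biological waste and contact with laboratories.
3. Remove contaminating DNA from the assembly, then compare genes of at least 300 base pairs with the ATCC 14028 reference. An engineered transposon points to a laboratory source, through either contamination or infection. Newly acquired natural plasmids or prophages favour time outside, although stocks occasionally gain them too. Most genomes show neither, which settles nothing.

If sequencing confirms that the second laboratory grew the same strain, treat it as really present and pursue all the exposures, since regrowth does not reveal where the calf acquired it. If it does not grow and your control was handled alongside the original specimen, suspect contamination and audit that batch. Otherwise leave the source unresolved, as the calf may have stopped shedding. Control growth in an uninoculated blank is contamination.

Change the software action from "cancel" to "hold as provisional and refer for independent culture".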